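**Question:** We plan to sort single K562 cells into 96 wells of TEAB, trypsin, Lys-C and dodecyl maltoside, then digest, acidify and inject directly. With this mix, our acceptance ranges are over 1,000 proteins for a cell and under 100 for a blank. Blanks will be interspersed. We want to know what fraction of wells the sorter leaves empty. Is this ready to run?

**Best answer:** Your recipe leaves reactive side chains untreated, and peptides that stay coupled or become oxidized can slip past a search. You may well miss cysteine peptides, probably for that reason. When depth is the goal, dithiothreitol in the mix, with acidification in place of alkylation, can add roughly 8% more proteins. Reports vary, so anyone after that gain should test it side by side.

To mislead you, though, the loss would have to make an occupied well resemble an empty one. Your ranges are tenfold apart and apply to this very mix, so they already allow for any missing peptides. Recovering them wouldn't change a single call.

Run it as planned, and count the sorted wells that fall in the blank range.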